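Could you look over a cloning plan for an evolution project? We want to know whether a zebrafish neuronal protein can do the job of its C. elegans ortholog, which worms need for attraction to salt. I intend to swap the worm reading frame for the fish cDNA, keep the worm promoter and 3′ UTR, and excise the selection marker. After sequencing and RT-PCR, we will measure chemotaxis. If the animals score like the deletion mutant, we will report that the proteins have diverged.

I would change the construct, because that score would not establish divergence. Human PTEN placed at daf-18 in your layout can resemble a deletion despite correct insertion and full-length mRNA, yet it rescues at least partly in another single-copy layout. That evidence concerns one gene, so treat it as a reason to check yours.

Borrow the successful arrangement whole, since the responsible part is unknown: native promoter, GFP::T2A, in-frame cDNA with a stop codon, unc-54 3′ UTR, and a loxP-flanked cassette carrying neomycin resistance and pharyngeal GFP. Do not excise the cassette. Make a null with the same guide and homology arms, omitting the fish sequence, and assay both beside wild type on one day, with plates as replicates.

Clear improvement over the null shows that the fish protein can substitute at least partly. Should a verified, transcribed insert fail, overexpress the cDNA from an extrachromosomal array in the null's relevant neurons. Rescue there would justify reworking expression, without promising single-copy success. Build the borrowed layout first, and make no divergence claim from a failed knock-in alone.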